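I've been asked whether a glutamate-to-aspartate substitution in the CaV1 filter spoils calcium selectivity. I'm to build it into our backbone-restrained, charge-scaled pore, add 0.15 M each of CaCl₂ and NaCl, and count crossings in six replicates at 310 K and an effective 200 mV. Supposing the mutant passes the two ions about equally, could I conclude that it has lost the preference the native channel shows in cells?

I would be reading a competition between two routes while driving both hard enough to make rare events common. A push like that need not speed them equally. If one competitor normally wins by obstructing the other, the extra energy may wear down the obstruction itself.

Here, resident calcium ions obstruct sodium, which would otherwise be the faster ion. A strong field probably loosens them or helps sodium past, though the mechanism isn't established. My count would err towards no preference, and I could blame the aspartate for something the unaltered model does too.

That is the difficulty: the wild-type pore favours calcium by a few tens to one at 100 mV, but by only about one to one at 200 mV. An even split in my mutant would fit a harmless substitution as well as a ruinous one.

So I'll run mutant and wild type at the same effective voltage, about 100 mV, calculated as scaling factor times field times box height. Wild type should give roughly four calcium crossings per microsecond, so I'll request tens of microseconds for each and put counting intervals on the ratios. I'll attribute a loss to the mutation only if it falls clearly below wild type there.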